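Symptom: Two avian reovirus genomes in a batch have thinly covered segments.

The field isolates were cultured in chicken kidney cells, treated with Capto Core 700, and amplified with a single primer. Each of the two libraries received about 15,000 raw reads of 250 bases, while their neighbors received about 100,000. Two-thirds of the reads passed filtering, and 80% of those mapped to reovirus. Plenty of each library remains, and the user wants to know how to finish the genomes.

The 80% viral share, measured in the affected libraries themselves, settles the diagnosis. Field isolates prepared this way are often swamped by chicken RNA, leaving only a few percent viral reads, and then the remedy is to deplete host rRNA before reverse transcription. These two are already mostly virus. Remaking them could improve the yield by a quarter at most. They simply received too little of the run.

Their present mean depth is 15,000 × 250 × 2/3 × 0.8 / 23,500, or about 85×. A mean of 200× should put roughly 30× on the weaker segments, and reaching it takes about 35,000 raw reads per library.

Requantify both libraries and add them to the next run, requesting about 40,000 more reads each to allow for pooling error. Merge the old and new reads, filter out host matches, and reassemble. Finish by verifying that all ten segments are present, that they sum to about 23.5 kb, and that each has adequate coverage.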